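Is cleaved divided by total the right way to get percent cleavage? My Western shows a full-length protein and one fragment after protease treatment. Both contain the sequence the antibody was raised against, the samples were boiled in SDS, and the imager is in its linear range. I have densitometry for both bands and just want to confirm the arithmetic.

That works only if both forms give equal signal per molecule, which sharing an epitope does not guarantee, even after boiling. The evidence is from one protein, so check yours. Run a purified digest for both Coomassie staining and blotting, within their linear ranges. For each band, calculate r = blot intensity × sequence-calculated mass / stain intensity. If the values agree, keep your formula. Otherwise, confirm them in denatured lysate and divide each experimental band by its r first. Without that check, compare each band only with itself across conditions.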